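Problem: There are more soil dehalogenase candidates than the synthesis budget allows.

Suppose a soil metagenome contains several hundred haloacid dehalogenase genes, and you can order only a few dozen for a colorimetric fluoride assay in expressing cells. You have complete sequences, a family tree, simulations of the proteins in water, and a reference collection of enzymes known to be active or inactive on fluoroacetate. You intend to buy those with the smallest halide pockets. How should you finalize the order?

Remove the pocket filter first. Pocket size in substrate-free simulations does not distinguish defluorinators, so the filter can reject active enzymes. Clade membership does not separate them either. In at least one homolog pair, residues beyond the active site, including the C-terminus, help determine defluorination, and your soil enzymes could behave similarly.

1. Align the reference proteins and candidates, retaining both termini.
2. Cluster the references by sequence, keep any mutants with their parents, and reserve whole clusters for evaluation. This stops near-duplicates from flattering the model.
3. Train a 1,000-tree random forest on the remaining references. Use stratified 80/20 splits and tune with three repeats of 10-fold cross-validation.
4. Rank the reserved enzymes with the forest and, separately, by their nearest assayed homolog in the training set. This comparison matters more than the tuning score.
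5. Order about a dozen varied high and low scorers, and test them with positive and negative controls.
6. Wash expressing cells twice with 2 mL of 20 mM HEPES, pH 8, because phosphate above 100 µM interferes. Resuspend in 1 mL and incubate with 1 mM fluoroacetate for 24 hours at 37 °C.
7. Combine 200 µL of supernatant with 40 µL of fresh reagent containing 7.8 M HCl, 400 µM xylenol orange and 250 µM zirconium. Read within 15 minutes against standards in negative-control supernatant. An A480/A540 above 1.8 means over 100 µM fluoride, and below 1.2 means under 10 µM.
8. Measure chloride release from 30 mM chloroacetate to recognize working enzymes that do not defluorinate. Confirm hits by ion chromatography with purified protein.

If the forest wins the comparison and enriches for hits, order diverse genes scoring above a provisional 0.8, plus a few at or below 0.5. If only nearest-homolog ranking predicts well, order by that. If neither does, spread the order across sequence clusters.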